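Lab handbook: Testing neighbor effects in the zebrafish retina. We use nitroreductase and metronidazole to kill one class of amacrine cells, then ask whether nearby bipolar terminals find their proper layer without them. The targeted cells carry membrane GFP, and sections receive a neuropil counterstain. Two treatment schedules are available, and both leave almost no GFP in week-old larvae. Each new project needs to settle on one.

Most people would take the more convenient schedule, since the endpoints match. However, dying cells may supply contact cues until cleared. In fly pupae, half the membrane signal can outlast two days of hid expression. Fish may clear faster, so measure it.

1. Image treated and stage-matched control retinas as layering begins, midway and as it ends, because contact matters then.
2. Calculate R = mean GFP / mean counterstain at matched region and depth, to offset imaging differences.
3. Calculate loss = 1 − mean R(treated) / mean R(control) per stage, because expression changes with age.
4. Choose the schedule leaving least during layering while preserving the retina, because remnants can hide an effect.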